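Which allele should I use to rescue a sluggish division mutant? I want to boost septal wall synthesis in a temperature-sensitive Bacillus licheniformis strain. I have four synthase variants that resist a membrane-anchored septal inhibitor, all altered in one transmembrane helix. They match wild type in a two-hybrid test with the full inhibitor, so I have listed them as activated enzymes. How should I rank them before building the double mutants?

Most people would start with the most resistant variant, but that could simply select the one that recruits inhibitor least well. Such an allele gives you no reason to expect rescue when inhibitor is absent. Your plate cannot exclude this, because full-length proteins can produce unchanged colour despite lost septal recruitment.

Sort the variants by mechanism first. Put each at the native locus in an otherwise normal background, add fluorescent inhibitor and a separate ring marker, and count the share of rings that carry inhibitor. Make sure the fusion is undegraded and present at similar levels.

Next, trim the inhibitor to a stable segment that still localizes in wild-type cells, if it has one. It need not inhibit anything. Redo the two-hybrid with that segment against wild type and all four variants, keeping the full inhibitor for comparison. Also measure cell lengths with no inhibitor present.

Put variants with empty rings, reduced segment binding and ordinary length last. Try those that shorten cells first. Retained recruitment with normal length could mean tolerance alone, so your collection may contain no activated enzyme.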